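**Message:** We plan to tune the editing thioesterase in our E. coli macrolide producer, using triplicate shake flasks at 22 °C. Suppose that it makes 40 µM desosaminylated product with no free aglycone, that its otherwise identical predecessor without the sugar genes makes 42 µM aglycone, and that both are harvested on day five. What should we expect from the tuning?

**Reply:** Your sugar pathway shares its precursor with the host, and added components can underperform when they must share. An engineered cystine transporter, for example, tends to deliver less than its abundance promises, probably through competition for an escort protein.

In macrolide producers, complete glycosylation can hide an unexplained collapse in output, which deleting rival sugar pathways partly reverses. But that would show as a large molar deficit against the aglycone-only strain. Your ratio is 40 to 42, or about 0.95, so there is almost no lost output to recover.

The synthase is the sensible target, so go ahead as planned. Expect a modest improvement, perhaps to around one and a half times the titre without any editing thioesterase if glycosylation keeps pace, and choose the variant with the highest absolute glycoside titre.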